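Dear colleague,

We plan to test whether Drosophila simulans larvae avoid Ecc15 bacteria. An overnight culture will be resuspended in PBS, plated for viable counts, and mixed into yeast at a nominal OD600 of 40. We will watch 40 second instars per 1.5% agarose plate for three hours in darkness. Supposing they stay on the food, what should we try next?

Most people would suspect too few bacteria, but your density is already one that quickly repels D. melanogaster. I would look at the simplified surroundings in which those cells must function. Being alive takes less than being productive, so an incomplete diet can remove a response without obvious harm. Isolated mouse muscle in glucose and amino acid buffer shows no detectable rise in protein synthesis when stretched, yet responds in complete medium, possibly through extra nutrients.

Your bacteria have only paste over agarose. They may never become repellent, and you would attribute their inactivity to the fly species.

With D. melanogaster, the underlying plate decides the outcome, apparently because stationary-phase Ecc15 needs more than yeast to resume metabolism. For your species this remains a suspicion. Rest 100 µL patches for 30 minutes on LB agar and on agarose, then test both fly species side by side, including clean yeast on LB. D. melanogaster should leave only contaminated food on LB. If yours does likewise, the plate explains the failure. If yours alone stays, report no avoidance under those conditions.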